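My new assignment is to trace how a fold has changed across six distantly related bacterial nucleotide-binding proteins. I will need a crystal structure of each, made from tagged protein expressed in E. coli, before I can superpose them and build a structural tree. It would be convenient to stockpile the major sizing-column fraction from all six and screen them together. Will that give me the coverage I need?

That shortcut could leave branches missing from my tree. I know of a bacterial protein said to crystallize solely from its initially minor dimer, with refrigeration raising the dimer share yet hampering crystal growth. Any of my homologues might behave likewise.

Before trusting stored dimer, I would need a small sample, chilled for three days, freshly separated and set at once, to match new dimer in an established condition at equal concentration. So I will take the six in turn, splitting the peaks, concentrating each and screening them all that same day.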